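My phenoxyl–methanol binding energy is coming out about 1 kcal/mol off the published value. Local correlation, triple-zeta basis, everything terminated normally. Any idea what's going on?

My first suspect is basis set superposition error, which can overbind a hydrogen bond by about 1 kcal/mol at triple zeta. Check these in order:

- If you overbind, apply counterpoise, then extrapolate from augmented triple- and quadruple-zeta bases if needed.
- Check the published definition. Zero-point energy typically weakens binding by 1 to 2 kcal/mol, and monomer relaxation by a few tenths.
- If you underbind, tighten the local thresholds (TightPNO in ORCA) and include triples.
- Rerun on the published coordinates, since you may have another conformer.
- Compare spin populations and spin expectation values for free and bound phenoxyl. It is prone to spin contamination, so use restricted open-shell or quasi-restricted orbitals.

If the gap survives, run canonical CCSD(T) in a small basis to isolate the local error.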